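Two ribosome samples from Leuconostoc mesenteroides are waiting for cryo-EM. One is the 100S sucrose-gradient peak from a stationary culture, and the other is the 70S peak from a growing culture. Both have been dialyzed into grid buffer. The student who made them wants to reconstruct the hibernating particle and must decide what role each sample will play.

Most people would make the 70S sample their dimer-free control. However, a gradient only sorts particles as they exist during the spin. This bacterium's long-form hibernation promoting factor (HPF) is itself dimeric, so a ribosome carrying it runs at 70S with a spare binding domain. That domain can probably capture a vacant ribosome afterward, producing true 100S particles.

Therefore, screen both samples, confirm reproducible 30S–30S contacts, and pool dimers if both sources mix during joint classification. Use an HPF deletion as the control. Evidence is limited to one species, so count your own dimers.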